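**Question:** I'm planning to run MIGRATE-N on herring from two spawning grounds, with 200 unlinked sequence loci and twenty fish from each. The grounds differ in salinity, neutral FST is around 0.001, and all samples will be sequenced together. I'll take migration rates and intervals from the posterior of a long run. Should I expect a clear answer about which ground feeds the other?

**Best answer:** People will ask about sequencing batch effects, but processing everything together largely deals with that.

My concern is that all your uncertainty comes from within one pass through one method. Whatever stays fixed during that pass can influence the answer without widening its interval. RNA sequencing offers an example: one library preparation can show plentiful uridine at the start of poly(A) tails while other methods barely see it. The reason is unknown, and more reads from that library wouldn't expose the discrepancy.

Your posterior draws are like those reads. With so little differentiation to guide the sampler, you may get a clear-looking answer that names either ground as the source.

In G-PhoCS, once effective migrants per generation (Nm) exceed about 1, repeat runs can disagree over both how much migration occurs and which way, probably because the populations are close to panmixia. I can only suspect the same of your program, so check. Start at least three separate runs with different seeds. Also analyse simulated data matching your design, with one-way and symmetric migration at Nm of 0.1, 1, 2 and 10. A trustworthy setup should recover the former and leave the latter balanced. Without that and agreement among runs, report any estimate above about 1 as high gene flow whose direction is unresolved.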